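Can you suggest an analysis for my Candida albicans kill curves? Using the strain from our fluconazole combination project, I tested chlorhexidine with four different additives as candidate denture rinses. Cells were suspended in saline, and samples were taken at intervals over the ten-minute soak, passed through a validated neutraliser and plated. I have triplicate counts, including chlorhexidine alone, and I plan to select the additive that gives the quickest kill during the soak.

Your cells spend ten minutes in saline, with neither the time nor the nutrients to multiply. Early killing becomes misleading when survivors can regrow during days of exposure in growth medium, as with some fluconazole combinations, which need ranking at 72 h. That cannot happen within your soak, so use kill rate as planned.

Fit log₁₀ CFU/ml against minutes over the straight, countable part of each curve. Compare the mean slopes with chlorhexidine alone, and select the steepest decline, provided its advantage exceeds the scatter among replicates.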